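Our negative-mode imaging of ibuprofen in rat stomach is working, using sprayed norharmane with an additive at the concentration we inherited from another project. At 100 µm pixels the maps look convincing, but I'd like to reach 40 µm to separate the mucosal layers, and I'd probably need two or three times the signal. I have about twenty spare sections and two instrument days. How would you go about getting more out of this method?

I'd start with the additive concentration, since it was never tuned for ibuprofen. Two or three times the signal is plausible, but 40 µm pixels cover about a sixth of the area, so you may need more if your laser currently samples the whole pixel.

Spend day one comparing small mucosal regions at 40 µm:

- Use ten sections to test zero, half, one, one and a half and twice the current concentration in duplicate, solubility permitting, going further if signal is still rising at either end. Wide steps can skip a narrow optimum: peracetic acid in 10 mg/mL norharmane helps salicylate near 5 mM but suppresses it at 10 mM, though your additive and analyte may differ. Check for fine, even crystals on the tissue under a microscope.
- Use four more to try half and one and a half times the matrix passes at the best concentration.
- On unmeasured areas, adjust laser energy and shot count, and narrow the mass range or tune transmission around m/z 205.12.

Judge by signal to noise in matching layers, with undosed tissue to check the background. Spraying deuterated ibuprofen evenly beforehand helps distinguish better ionization from differences in drug content. Also watch the tissue edges, because wetter spraying improves extraction but can smear the layers.

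On day two, confirm the winner against the original recipe on two sections, then image the remaining four. Acquire soon after spraying, as ibuprofen can be lost under vacuum.

If you still fall short, try 50 µm, which gives about 56% more area, or stay at 40 µm and average along each layer using registered H&E.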